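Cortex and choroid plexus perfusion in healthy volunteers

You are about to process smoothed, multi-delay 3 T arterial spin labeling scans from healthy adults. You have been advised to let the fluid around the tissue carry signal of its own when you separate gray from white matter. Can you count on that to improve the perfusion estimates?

Otherwise, signal in cerebrospinal fluid (CSF) counts as perfusion. In simplified simulations without arteries, yes, accuracy improves. In people, estimates shift about 10% in cortex and 30% in plexus, which alone doesn't prove improvement.

1. Resample all three fractions, p, into perfusion space so they match the difference signal, ΔM.
2. Separate compartment signals, m, at every delay using 5 × 5 in-plane least squares: ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF.
3. Don't treat mCSF as blood–CSF exchange, since it peaks too early.
4. Quantify perfusion from mGM by default.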